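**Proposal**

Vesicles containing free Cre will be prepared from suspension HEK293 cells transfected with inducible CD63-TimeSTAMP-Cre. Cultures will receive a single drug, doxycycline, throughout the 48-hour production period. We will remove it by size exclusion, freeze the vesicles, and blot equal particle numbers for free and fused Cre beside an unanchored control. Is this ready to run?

**Review**

A compound present during loading and then washed away made me pause, because a process suppressed during manufacture may never pick up again. When asunaprevir is used to restrain TimeSTAMP's NS3 protease, the vesicles stay almost entirely uncleaved after washout, for reasons still unclear.

That problem requires cleavage to have been blocked, however. Your only drug switches on transcription, so the linker is able to cut from the moment it is made, and nothing depends on the washout. Cutting appears slow enough for some fusion to be sorted first, so expect free Cre near 38 kDa alongside fusion near 100 kDa. Go ahead as written.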